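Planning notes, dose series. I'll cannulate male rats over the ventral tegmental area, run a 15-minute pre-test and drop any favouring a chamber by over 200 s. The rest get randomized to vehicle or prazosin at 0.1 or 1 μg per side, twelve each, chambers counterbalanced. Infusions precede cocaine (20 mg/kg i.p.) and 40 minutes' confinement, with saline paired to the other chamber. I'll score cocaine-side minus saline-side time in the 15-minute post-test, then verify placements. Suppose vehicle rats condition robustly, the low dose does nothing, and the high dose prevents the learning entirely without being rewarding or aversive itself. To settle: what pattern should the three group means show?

The score is cocaine-side minus saline-side time, so the prediction depends on where rats that learned nothing would sit. With chambers counterbalanced and the high dose having no motivational effect of its own, their expected mean is zero.

The pre-test exclusion could raise a concern about regression to the mean. That would manufacture an apparent shift if cocaine were always assigned to each rat's less-preferred side and change from baseline were scored. Here the cutoff is symmetric, assignment is counterbalanced and the score comes from the post-test, so remaining biases add scatter without a consistent direction.

Infusion handling could also become associated with the cocaine chamber if saline sessions lack a matching procedure. A sham infusion would remove that difference. Any offset would be shared by all three groups, however, and brief handling is unlikely to rival an effect of cocaine that is stipulated to be robust.

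The means should therefore form a step. Vehicle and 0.1 μg should be clearly positive and about equal, while 1 μg should lie near zero, with roughly equal time in the two chambers. The low dose should not be systematically intermediate, and the high dose should not be appreciably negative, because preventing the learning produces indifference.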